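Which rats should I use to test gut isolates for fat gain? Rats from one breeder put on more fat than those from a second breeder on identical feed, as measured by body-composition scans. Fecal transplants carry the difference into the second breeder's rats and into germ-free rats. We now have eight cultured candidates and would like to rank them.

Most people would dose the recipients that responded to feces, but both kinds may lack partner bacteria that came with the transplant, making a real driver look inactive.

Use the first breeder's rats. Find an antibiotic that removes their excess gain for the entire assay, even after withdrawal, while sparing potential partners. Then stop it and reintroduce candidates individually. Rank them by (candidate − antibiotic-only) / (untreated − antibiotic-only), taking both controls from that breeder. The approach rests on limited mouse work, so check that your pooled candidates restore fat gain in treated rats.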